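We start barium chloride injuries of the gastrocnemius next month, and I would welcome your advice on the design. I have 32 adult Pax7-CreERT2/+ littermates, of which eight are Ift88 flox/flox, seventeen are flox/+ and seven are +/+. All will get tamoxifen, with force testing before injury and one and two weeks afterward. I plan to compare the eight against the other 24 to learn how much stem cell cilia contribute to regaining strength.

Make this a three-group experiment, with the seven +/+ mice as your only controls. The seventeen heterozygotes will lose one Ift88 allele in their stem cells, and that alone can leave fewer cells ciliated and weaken repair. They would supply about 70% of your proposed control group. If their deficit were half that of the knockouts, you would hide about 35% of the effect, which outweighs the benefit of the extra animals.

Express force relative to each mouse's baseline, and declare +/+ versus flox/flox as the primary comparison now. Check your numbers with n ≈ 16(SD/difference)² per group, using pilot values from those genotypes. If seven is too few, breed more of both.

Use the heterozygotes to examine gene dosage, since there is little evidence yet on how impaired they are. Stain about 20 uninjured fibers per mouse, from at least four mice per genotype, for PAX7, FOP and detyrosinated tubulin. Compare each mouse's percentage of stem cells with a stained ciliary shaft. Keep the three groups apart whatever the significance test says.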